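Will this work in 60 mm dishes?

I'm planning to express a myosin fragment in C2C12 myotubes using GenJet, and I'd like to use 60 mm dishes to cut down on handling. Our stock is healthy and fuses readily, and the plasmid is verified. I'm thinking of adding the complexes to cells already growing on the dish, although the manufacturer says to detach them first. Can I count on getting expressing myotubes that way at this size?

Leave the cells attached and transfect at about 95% confluence. Yes, that works for these cells with this reagent, and it scales to 60 mm dishes. The suspension route can leave you with lots of rounded cells and a few undersized myotubes that express far less. Nobody knows why, and the poor differentiation is a visual judgment.

The amounts for a 35 mm dish are 2 µg DNA and 8 µL GenJet in 200 µL serum-free DMEM, left for 15 minutes at room temperature. Swap the culture medium for a further 200 µL of serum-free DMEM, add the complexes, and allow 20 minutes at 37 °C. Follow with 2 mL warm growth medium for 3.5 hours, rinse with DPBS, and feed differentiation medium daily until harvest on day 7.

For your dishes, keep the times and multiply the amounts by the ratio of growth areas, usually around 2.3. Dropping the extra DMEM reduces expression, probably because the layer is poorly covered. Scale the full 400 µL, and use a little over 900 µL per dish.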